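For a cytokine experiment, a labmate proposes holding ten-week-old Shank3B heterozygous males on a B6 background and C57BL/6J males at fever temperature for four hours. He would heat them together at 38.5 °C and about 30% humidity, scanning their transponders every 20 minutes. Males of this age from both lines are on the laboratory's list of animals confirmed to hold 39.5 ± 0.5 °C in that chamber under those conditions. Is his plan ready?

Mouse strains can need quite different air temperatures to reach the same body temperature. C58/J males reach 39.5 °C at 33.5 °C and can overheat at the 38.5 °C that suits C57BL/6J, which is why an unfamiliar strain gets a cooler check first.

Both of his lines, however, are already confirmed in this chamber at the same age, sex and humidity. Another pilot would add nothing, and lowering the setting would risk missing the target. He should heat them together at 38.5 °C, with his routine monitoring, as proposed.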